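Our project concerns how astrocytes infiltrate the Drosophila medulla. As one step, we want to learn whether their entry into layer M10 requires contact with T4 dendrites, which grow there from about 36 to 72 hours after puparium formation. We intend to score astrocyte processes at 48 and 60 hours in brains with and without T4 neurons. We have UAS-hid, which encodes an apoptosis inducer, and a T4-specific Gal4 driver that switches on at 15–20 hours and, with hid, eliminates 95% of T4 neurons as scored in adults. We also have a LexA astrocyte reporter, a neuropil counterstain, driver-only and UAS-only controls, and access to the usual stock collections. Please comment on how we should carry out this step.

Let's start with what the comparison needs, which is an M10 that lacks T4 dendrites when astrocytes arrive. Killing cells with hid and counting survivors in adults works well for adult phenotypes, because it hardly matters when the cells died. Here it matters a great deal, and the 95% figure gives us no date.

Could we infer the date from the driver? It comes on at 15–20 hours, leaving 16 to 21 hours before dendrites start growing. That sounds comfortable, but Gal4 has to accumulate, Hid has to overcome the cell's caspase inhibitors, and the remains have to be cleared. I also know, as background about flies, that survival signalling can restrain Hid and that sensitivity varies with cell type and stage. T4 neurons could therefore grow dendrites, persist through 60 hours and die later, giving exactly the same adult count. We would see normal infiltration and wrongly conclude that contact is unnecessary. Neither genetic control would expose this, and a general neuropil stain cannot pick out T4 dendrites.

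What about the surviving 5%? They might support entry locally, but they are unlikely to stand in for the whole population, and a T4 label would show where they are. Debris could attract astrocytes, although that is really the timing question again, since early death leaves longer for clearance. Losing T4 might also distort M10, but your counterstain already lets us judge that.

So the thing to establish is whether the dendrites are absent during the window. I can't tell from these facts, and I think late death is plausible enough to justify a small pilot.

I would first cross in a T4 membrane marker, preferably one independent of Gal4 and your astrocyte LexA, and compare M10 with controls at 36, 48 and 60 hours. If it is essentially free of dendrites and debris throughout, run the experiment as designed. If not, add UAS-reaper and confirm early clearance before scoring astrocytes. Blocked entry would then show a requirement for T4 neurons, consistent with contact though not proof of it.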